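An evolutionary biologist would naturally take a low proportion of shared mutated genes to mean that replicate populations adapted differently. Yet mutations that appear briefly in just one population add to the total without adding to the overlap. The proportion falls while lasting adaptation is unchanged. A score can thus rank cases by something nobody meant to measure.

**Problem**

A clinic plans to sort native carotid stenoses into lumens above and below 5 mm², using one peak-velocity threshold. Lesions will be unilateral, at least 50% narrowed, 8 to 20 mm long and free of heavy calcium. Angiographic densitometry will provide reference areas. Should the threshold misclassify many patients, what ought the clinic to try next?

**Worked answer**

One cutoff is serving cases of very different dimensions. If a second dimension influences the score, moving the cutoff merely trades one error for another. Velocity matches the shared-gene proportion, and length matches the brief mutations, although here the score goes up. A 20 mm lesion of 6 mm² might reach 3.1 m/s, while a tighter 8 mm lesion of 4 mm² reaches only 2.6.

Above approximately 7 mm, extra length can mean a faster jet at unchanged area, an unexplained reversal of what resistance predicts. Other laboratories' findings vary, so check whether the falsely tight lesions are the long ones. Record each total length in its longest diastolic view, regress velocity on length divided by area, and test the resulting classification on fresh patients.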